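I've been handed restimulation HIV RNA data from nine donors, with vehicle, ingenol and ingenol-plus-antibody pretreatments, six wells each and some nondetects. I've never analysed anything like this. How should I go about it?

Treat this as a paired comparison in nine donors. The six wells improve each donor's estimate, but your n is nine, and counting wells as independent donors is the main mistake to avoid. I'd make ingenol plus antibody versus ingenol alone the primary comparison, since that isolates what the antibody adds, with ingenol versus vehicle secondary.

First get the plate map, the detection and quantification limits, and the cell input per well. Check that the wells were separate cultures and that nondetects passed their internal controls. A failed reaction is missing data, whereas a true nondetect is a low result and must stay in. Then plot every well on a log scale, one panel per donor, with nondetects as open symbols at the limit. Expect wide scatter, because each well may hold only a few inducible cells.

Plot vehicle and ingenol first. In some donors a PKC agonist alone lowers the restimulation response, which may hide an antibody effect. Before looking at the antibody wells, flag donors whose drop exceeds the scatter between wells, and treat a null result in them as inconclusive. Report all nine together, then show the two groups descriptively. Don't exclude anyone, since the flag is noisy and may not predict who responds.

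For a first analysis, set nondetects to half the detection limit, average the six wells, and take log10 of that mean. Run a paired t test on those donor values, and back-transform the mean difference and its 95% confidence interval. A difference of minus 0.3, for example, means RNA was halved. Show the nine pairs joined by lines, along with the fraction of positive wells. A Wilcoxon signed-rank test is a useful check if one donor dominates.

Repeat with nondetects set to the limit and to a tenth of it. If the conclusion changes, or more than roughly a fifth of wells are nondetects, ask a statistician for a censored mixed model with random effects for donor and donor by treatment. If most wells are negative, analyse positive versus negative wells with a mixed logistic model instead.

Before interpreting, check whether ingenol alone is already near the limit, which would leave no room to see an antibody effect. Compare viability too, and describe any fall as less inducible RNA, since this assay alone can't show that infected cells died.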